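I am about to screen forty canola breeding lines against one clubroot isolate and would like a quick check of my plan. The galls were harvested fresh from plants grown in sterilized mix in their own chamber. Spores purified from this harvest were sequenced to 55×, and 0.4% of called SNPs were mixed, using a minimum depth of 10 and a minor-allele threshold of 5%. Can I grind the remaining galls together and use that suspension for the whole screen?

Grinding galls together is the usual approach, and its flaw is that it carries along any mixture of genotypes, which can mask individual races. With mixed galls, you would first raise isolates from single intact, washed host cells, which establish far more reliably than lone spores and are usually nearly pure. Your harvest, however, already meets the purity standard of about 1% mixed SNPs or less. Grind it, filter, count the spores and dose every line equally, including a susceptible control. Report the results as resistance to this isolate.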